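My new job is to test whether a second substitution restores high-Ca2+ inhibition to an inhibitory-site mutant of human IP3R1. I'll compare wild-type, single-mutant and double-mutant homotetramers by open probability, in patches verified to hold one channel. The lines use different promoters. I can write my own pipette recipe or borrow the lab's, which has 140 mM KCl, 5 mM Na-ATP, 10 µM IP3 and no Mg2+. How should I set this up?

Unequal expression is the obvious objection, but I'm measuring one channel at a time, so receptor abundance doesn't enter the result.

What bothers me more is testing a repair while one of the protein's controls is turned fully up. Under that kind of pressure, damaged and intact versions can give the same output, and then a successful repair looks exactly like a failed one.

In the borrowed recipe that control is free ATP, which modifies Ca2+ sensitivity and reaches half its effect at only about 150 µM. The double mutant might close normally and tempt me to claim rescue. If the single mutant also closed normally, I might decide there had been nothing to rescue. Perhaps abundant ATP makes another inhibitory site available, though that is only a proposal.

What is known is that 5 mM Mg-free ATP can leave no trace of an IP3R1 inhibition defect, and dropping IP3 to 1 µM doesn't expose it. I'll write my own recipe, with 100 µM Na-ATP, 1 µM IP3 and a suitable chelator, and measure free Ca2+ from 0.05 to 300 µM. First I need to see the single mutant remain more active than wild type somewhere across 30, 100 and 300 µM Ca2+. I'll also run all three at 5 mM ATP, with Ca2+ readjusted, but I'll claim rescue only if the double mutant returns towards wild type at 100 µM ATP.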